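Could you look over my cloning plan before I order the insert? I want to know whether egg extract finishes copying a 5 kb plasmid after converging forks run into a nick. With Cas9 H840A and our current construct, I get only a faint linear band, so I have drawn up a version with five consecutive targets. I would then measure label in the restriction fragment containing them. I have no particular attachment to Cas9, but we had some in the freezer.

Change the insert before ordering. Five consecutive Cas9 targets should break most of your plasmids, but they can also leave synthesis across the region at the no-repair level. Cas9 probably stays on the DNA and gets in the way, although this has not been established. The broken molecules can still turn into large products, so their disappearance would be false reassurance.

Since any nick will do, make the nicks beforehand and keep them open with a different protein.

1. Order six tet operators alternating with five Nb.BsmI sites, in a 23 bp repeat, with all nicks on the same strand. Check the backbone for additional sites.
2. Nick in vitro and gel-purify the nicked circles to remove the enzyme.
3. Incubate them with Tet repressor for one hour, and supplement the replication extract with it too. It inhibits ligation without stopping forks. Expect almost all plasmids to undergo collapse while remaining repairable.
4. Run the same DNA without repressor. The nicks reseal, giving you a no-collapse control.
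5. Quantify linear and circular monomers, L and C, in early uncut samples. The collapsed fraction is f = 2L/(L + C), although fast repair makes this an underestimate. If you cannot resolve L, use f = 2(1 − C/C₀), with C₀ the control's peak circular signal.
6. At about two hours, extract with phenol–chloroform. Avoid spin columns, which lose the largest repair products.
7. Digest, and express the array fragment relative to a control fragment and then to the reaction lacking repressor. Include slightly shorter bands, because repair often removes whole repeats.
8. Ask whether the result exceeds 1 − f/2, corrected for replication efficiency. With full collapse, no repair predicts about half the control signal, while efficient completion approaches the control.

A positive result shows that synthesis finished, without showing that it was accurate. Keep both approaches to the array open, since a lone collapsed fork is not expected to restart here.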